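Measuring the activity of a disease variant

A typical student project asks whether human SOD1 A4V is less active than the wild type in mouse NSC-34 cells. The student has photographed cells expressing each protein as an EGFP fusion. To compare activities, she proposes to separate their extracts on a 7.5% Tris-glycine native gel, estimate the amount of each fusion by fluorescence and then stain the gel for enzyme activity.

This measurement calls for SOD1-tdTomato. Although EGFP suits imaging and denaturing immunoblots, its fusion travels too near native mouse SOD1 on this gel. The nonfluorescent host enzyme adds to the clearing and can conceal a variant's defect.

Express tdTomato fusions, scan the gel and stain it with NBT/riboflavin. Because their separation is supported only qualitatively, verify that untransfected and inactive-fusion lanes lack clearing at the fusion positions. Leaving the host band aside, divide each fusion's background-subtracted clearing by its fluorescence and normalize to wild type on the same gel.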